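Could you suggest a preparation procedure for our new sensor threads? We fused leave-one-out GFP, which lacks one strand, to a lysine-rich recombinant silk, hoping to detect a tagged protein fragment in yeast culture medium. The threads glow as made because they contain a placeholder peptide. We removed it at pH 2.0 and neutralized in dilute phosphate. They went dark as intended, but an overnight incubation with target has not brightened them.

The lysine-rich silk stands out because it is positively charged. Negative residues around the emptied pocket probably cling to it upon neutralization, excluding your target. Dilute buffer leaves that attraction unscreened.

Strip new threads in 100 mM glycine-HCl, pH 2.0, then wash three times in 100 mM sodium phosphate, pH 8.0, including 1.25 M NaCl in both solutions. That concentration comes from Ultrabithorax fibers, so test 0.5–1.5 M in 0.25 M steps on your silk. Choose the best fluorescence ratio with versus without target, since excess salt can raise background.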